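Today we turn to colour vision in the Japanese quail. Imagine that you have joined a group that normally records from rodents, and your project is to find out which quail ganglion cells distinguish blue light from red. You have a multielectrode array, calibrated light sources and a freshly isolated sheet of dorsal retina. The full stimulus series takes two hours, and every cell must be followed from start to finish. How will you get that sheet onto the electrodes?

Give your piece a smooth, round outline, and take it from an area that has never folded. Aim for two to three millimetres across, but settle for less if a fold is in the way.

Your colleagues will probably suggest a square with a notch. It is quick, and it works in mice. In chicks, however, corners tend to set off spreading depression, a wave of depolarisation that moves a few millimetres each minute. You might expect a bad corner to cost you only the nearest cells, but the wave can carry the loss of responses across your entire array.

So dissect under infrared light in oxygenated, high-magnesium Ringer, and round the corners anyway, because magnesium does not fully protect you. Draw the orientation. Move the piece on a spoon, then trim off any forceps damage along a curve.

This is bench experience from young chicks, and applying it to quail is a plausible extension. Check it by repeating flashes and looking for an advancing milky front. If you see one, inspect where it began.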